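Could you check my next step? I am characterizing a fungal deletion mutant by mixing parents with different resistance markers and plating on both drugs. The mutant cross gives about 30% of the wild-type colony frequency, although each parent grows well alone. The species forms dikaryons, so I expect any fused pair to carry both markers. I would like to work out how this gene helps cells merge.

First test whether it does. Your counts measure fusion multiplied by outgrowth, which dikaryon formation cannot guarantee. In *Cryptococcus deneoformans*, whose nuclei often fuse early, losing KAR5 from even one parent cuts colonies three- to fourfold despite normal cell fusion.

Run wild-type, one-mutant and two-mutant crosses with one parent fluorescent. At 24 hours, score about 100 joined pairs each for signal in both cells. Divide fused fractions and colony frequencies by their wild-type values, giving F and R respectively. Low F means defective fusion. Normal F with low R suggests failed outgrowth, which you can confirm by following individual products.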